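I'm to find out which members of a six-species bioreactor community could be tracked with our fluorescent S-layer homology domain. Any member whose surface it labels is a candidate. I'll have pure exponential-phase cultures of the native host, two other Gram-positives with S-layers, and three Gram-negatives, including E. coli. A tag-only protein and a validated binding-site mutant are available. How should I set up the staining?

With such varied envelopes, my instinct is to open them all up first. But then I'd be treating the outside purely as a barrier, and a step that removes barriers can remove useful things attached to them. I remember that precipitating and unfolding a protein to speed its entry into mitochondria sometimes reduces entry, probably because its helper proteins are lost.

I would reach for EDTA, and my losses would be lipopolysaccharide and S-layer material. These probably carry ligands, since EDTA can extinguish labelling by this sort of domain, even on E. coli, which I'd otherwise have dismissed. I could discard trackable species without knowing it.

So all six get an untreated portion, whatever I predict for them. I'll start at 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, with and without 10 mM EDTA, for an hour at 37°C. After two washes I'll score intact cells, checking surprises against the tag and the mutant. My candidates will come from the untreated set.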